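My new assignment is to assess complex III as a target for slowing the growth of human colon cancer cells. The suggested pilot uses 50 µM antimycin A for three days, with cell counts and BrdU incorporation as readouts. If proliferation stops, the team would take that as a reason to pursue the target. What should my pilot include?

I need more than one source of antimycin A. High-dose treatment arrests rat cardiomyoblasts with certain lots and leaves them largely growing with others. For colon cancer cells over three days, lot equivalence is an open question, and I won't build a target decision on it. Even a flawless series of repeats from one vial would leave me unable to credit complex III. I'll get three suppliers' lots, run them together against vehicle using the same serum throughout, and show the team three separate growth results before we discuss the target.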